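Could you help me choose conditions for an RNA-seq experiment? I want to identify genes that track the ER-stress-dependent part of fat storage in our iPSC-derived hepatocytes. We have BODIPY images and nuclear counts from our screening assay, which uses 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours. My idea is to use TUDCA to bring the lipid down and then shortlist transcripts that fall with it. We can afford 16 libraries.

The natural first move is to sequence the screening cocktail with and without TUDCA. However, 200 µM palmitate can hide lipid rescue entirely, leaving you no decrease to relate transcripts to. Much of that fat would accumulate without thapsigargin anyway.

Choose the load by imaging first. Keeping your oleate, try 0, 50, 100 and 200 µM palmitate. Give each load four arms: fatty acids only (F), added thapsigargin (S), thapsigargin after 500 µM TUDCA (R), and fatty acids with TUDCA. From lipid per cell, calculate (S − F)/S to see what the stressor contributes. Where S clearly exceeds F, calculate (S − R)/(S − F) to see how much of that is reversed.

Take the lowest load with a clear gap, probably 0 or 50 µM, though donor lines may differ. Once rescue repeats there without cell loss, sequence those four arms from four independent differentiations. Harvest near 4 hours, before stress transcripts fade, and first verify that TUDCA lowers CHOP and spliced XBP1. The fourth arm will help flag its other actions.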